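Dear student,

A bone researcher would naturally expect a scan of total bone to reveal impaired skull repair. Yet most new bone grows on the inner surface. When a gene deletion reaches mainly the outer surface and cut edge, unaffected bone can swamp the deficit.

Immunologists meet something worse when depleting dendritic cells from inflamed lungs. Conventional subsets fall while an inflammatory subset rises, so the overall count can suggest that nothing happened. In each case, addition buries a real change. Now consider your project.

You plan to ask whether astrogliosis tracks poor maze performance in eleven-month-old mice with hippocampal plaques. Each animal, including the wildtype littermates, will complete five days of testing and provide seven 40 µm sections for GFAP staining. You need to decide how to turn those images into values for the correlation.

Overall coverage would combine two astrocyte populations. Those far from plaques can dilute the clusters, as untouched bone dilutes the deficit. They may also lose GFAP, opposing the clusters as one lung subset opposes another. A mouse with obvious focal gliosis could then rank below wildtype, obscuring your correlation. Findings vary among labs, so see whether your animals behave this way.

Take two measurements from one thresholded mask: all positive area, and the area remaining after size filtering. Start at 1400 µm², without watershed or hole filling, and settle the cutoff on pilot overlays before seeing maze scores. Express both as percent coverage, and report their correlations separately for the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, allowing for multiple comparisons.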